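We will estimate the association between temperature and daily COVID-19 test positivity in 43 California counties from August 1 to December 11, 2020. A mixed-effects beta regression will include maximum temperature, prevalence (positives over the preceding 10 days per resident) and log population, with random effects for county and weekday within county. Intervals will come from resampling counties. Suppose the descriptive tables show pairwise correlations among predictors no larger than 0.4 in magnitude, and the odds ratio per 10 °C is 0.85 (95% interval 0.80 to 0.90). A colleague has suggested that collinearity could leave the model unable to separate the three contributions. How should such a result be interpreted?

Let's put a size on the colleague's concern. With three predictors and no correlation beyond 0.4 in magnitude, the worst arrangement lets two explain about 53% of the variance in the third. That gives a variance inflation factor of about 2.1, or a standard error roughly 1.5 times larger. Serious trouble usually means factors of 5 to 10. Pooled correlations can hide stronger ones within counties, but population is constant there, and our interval checks stability directly. The log odds ratio is about −0.16 with a standard error near 0.03. If temperature and prevalence were freely trading places, we'd expect much wider swings between resamples.

Next we ask how much independent information we have. There are at most about 5,700 county-days, and neighbouring days are strongly related, especially with a ten-day prevalence window. Resampling whole counties preserves that dependence, and 43 is a reasonable number of clusters. It doesn't capture statewide shocks, so the interval may be somewhat optimistic, but the standard error would have to grow nearly threefold to reach an odds ratio of one.

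Finally, we set temperature beside the calendar. Cooling of roughly 15–20 °C from August to December corresponds to about 30–40% higher odds in our model. Seasonal changes in gatherings, restrictions and testing could plausibly contribute that much, and prevalence adjustment would absorb only part of it. That limits a causal claim, although our stated target is an association.

We'd interpret the result as about 15% lower odds of a positive test per 10 °C higher maximum temperature, with a 95% interval of 10% to 20% lower, conditional on recent prevalence, population and the random effects. For scale, 5% positivity would become about 4.3%. Collinearity gives us no reason to discard the estimate or drop a predictor. We'd report it as an adjusted association for these counties and dates, without claiming that warmth itself reduces transmission.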